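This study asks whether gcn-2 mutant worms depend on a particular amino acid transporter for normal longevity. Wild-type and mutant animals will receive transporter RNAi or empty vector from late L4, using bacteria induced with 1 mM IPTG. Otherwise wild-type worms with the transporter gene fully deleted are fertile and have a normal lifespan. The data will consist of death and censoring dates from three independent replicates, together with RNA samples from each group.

Strong induction can conceal a mutant's sensitivity when the RNAi target is essential, because severe depletion kills animals whether or not their protective pathways work. That situation calls for titrating to partial knockdown. Here, wild type tolerates complete deletion of the target, so even thorough silencing should not force both genotypes into early death. The aim is to remove transporter function, and we will use 1 mM IPTG as planned.

1. We will grow both HT115 clones overnight in LB with ampicillin at 50 µg/mL and tetracycline at 10 µg/mL, then subculture without tetracycline.
2. Cultures will be induced for four hours, adjusted to equal density, and seeded on plates containing ampicillin and 1 mM IPTG.
3. Synchronized late L4 worms will be assigned to coded plates at 20 °C. Group sizes will be fixed beforehand from the smallest difference worth detecting.
4. Adults will be moved away from their progeny daily while laying, and scored for response to touch at least every two days. Missing, ruptured or bagged animals will be censored.
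5. Transporter mRNA will be quantified by qRT-PCR to establish that depletion is substantial and similar in the two backgrounds.
6. We will plot Kaplan–Meier curves and compare the RNAi-treated genotypes with a log-rank test stratified by replicate.
7. For each genotype and replicate, we will report 1 − (RNAi mean lifespan / vector mean lifespan), so that a baseline difference is not mistaken for sensitivity.

A consistently greater fractional loss in the mutant will support dependence on the transporter. If neither genotype is affected despite good depletion, we will report no detectable dependence, with confidence intervals, noting that RNAi can leave some protein behind.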